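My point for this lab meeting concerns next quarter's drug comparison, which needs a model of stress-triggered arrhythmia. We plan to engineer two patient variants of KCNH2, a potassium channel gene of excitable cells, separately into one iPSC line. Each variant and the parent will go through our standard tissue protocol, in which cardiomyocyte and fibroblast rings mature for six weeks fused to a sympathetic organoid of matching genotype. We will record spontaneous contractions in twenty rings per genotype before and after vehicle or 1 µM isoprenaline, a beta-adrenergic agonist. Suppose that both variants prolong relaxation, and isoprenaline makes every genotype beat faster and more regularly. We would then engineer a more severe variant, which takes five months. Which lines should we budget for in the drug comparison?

Your case for a more severe variant depends on the existing ones having had a fair chance to show arrhythmia. They could simply be too mild, but both prolong relaxation, which is consistent with delayed repolarisation. Inactive isoprenaline is ruled out by the faster beating. Contraction recordings can miss small electrical events, although sustained arrhythmia should be visible across twenty rings. Faster beating can also suppress pause-dependent disturbances, so greater regularity need not mean a weak mutation.

The organoid raises a more specific problem. It is there to mature the tissue, but it also carries the variant, and KCNH2 channels are known to restrain firing in some neurons. Mutant sympathetic neurons may therefore release more noradrenaline. Over six weeks, that could desensitise cardiac beta receptors or otherwise remodel the mutant rings, blunting your challenge. Faster beating shows that some response survives, but does not show equal sensitivity. Vehicle controls share the same history, and matching the genotypes prevents you from separating neuronal from muscle effects.

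The challenge also bypasses those neurons. Bath isoprenaline stimulates the muscle fairly uniformly, whereas nerves release transmitter in local bursts that can make repolarisation uneven. If the disease needs overactive nerves acting on vulnerable muscle, you may already have built the model without ever applying its trigger. A more severe variant could then fail in the same way five months later.

I cannot tell from these facts whether the neurons are abnormal, but I am fairly confident that this result would not justify new engineering. I would spend one six-week maturation round crossing parental and variant rings with parental and variant organoids. In those tissues, stimulate the organoid locally and compare the rhythm with that of sister rings given isoprenaline. Arrhythmia appearing with parental organoids under isoprenaline would suggest chronic conditioning had masked it, while arrhythmia requiring stimulated variant organoids would implicate the nerves as the trigger.

Budget for the parent and both original variants, with the drug comparison conditional on that pilot producing arrhythmia, and defer the severe line.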